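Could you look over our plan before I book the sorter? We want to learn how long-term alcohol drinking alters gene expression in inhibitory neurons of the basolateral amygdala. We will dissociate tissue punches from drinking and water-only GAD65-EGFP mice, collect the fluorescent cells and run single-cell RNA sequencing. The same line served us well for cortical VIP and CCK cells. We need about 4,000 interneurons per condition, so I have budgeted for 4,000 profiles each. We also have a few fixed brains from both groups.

Raise that budget, and plan to identify cells from their transcripts. Despite its selectivity in cortex, this reporter appears to label many principal neurons in the basolateral amygdala, around a third of the fluorescent population. If you pool everything, an alcohol response in excitatory cells could be reported as an inhibitory one.

1. Use the fixed brains first. Stain sections from several animals per condition for CaMKII plus interneuron markers, and compute p = CaMKII-positive green cells / green cells scored. Interneuron markers alone cannot expose the problem, because negative cells pass for unrecognized subtypes. Add Slc17a7 and Gad1 in situ hybridization if possible, as the one-third estimate has only limited antibody evidence behind it.

2. Collect at least N/(1 − p) cells for N interneurons. For now, that means about 6,000 usable profiles per condition, with your normal allowance for capture and quality losses on top. Dissociation and gating will shift the actual share.

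3. Assign classes before testing for alcohol effects. This step protects your result more than any other. Slc17a7 identifies the glutamatergic cells, whereas Gad1, Gad2 and Slc32a1 together identify the inhibitory ones. Report each class separately, and keep a third category for ambiguous profiles.

4. Expect a large glutamatergic cluster and do not write it off as carryover. Those cells are fluorescent themselves, so a higher-purity sort will still collect them.

5. Compare that cluster's share with your histology. If it is almost absent, investigate your annotation and selective cell loss. Check also whether the differential expression holds when ambiguous profiles are added.

6. If you follow up a gene by patching, fill each neuron. Look for sparse spines and VGAT-positive boutons in interneurons, and for spiny, pyramidal-like dendrites and CaMKII in principal cells. Soma size and firing cannot decide the matter.

Any other region or GAD reporter you add will need its own estimate of p.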